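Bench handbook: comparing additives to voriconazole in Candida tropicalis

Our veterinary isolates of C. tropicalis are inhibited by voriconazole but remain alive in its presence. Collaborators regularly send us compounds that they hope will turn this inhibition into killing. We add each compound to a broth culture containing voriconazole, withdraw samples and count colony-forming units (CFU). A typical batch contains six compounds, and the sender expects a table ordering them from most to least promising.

1. Base the order on viable counts at 72 h. Survivors of an azole combination can resume growth, so kill rates and first-day counts may favour a compound that later fails.
2. Inoculate replicates near 10⁵ CFU/ml, leaving four measurable logs. Include untreated and single-drug controls to show what each component does.
3. Sample at 0, 24, 48 and 72 h, including clear cultures, which can hide survivors.
4. Wash cells to prevent drug carryover, then plate on drug-free agar. Spread 100 µl undiluted to detect 10 CFU/ml, plus a wide dilution series to keep regrowth countable.
5. Rank by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). Three logs is conventionally fungicidal. Compounds below detection tie, because the plates cannot distinguish them.
6. List 24 h killing separately, along with the log rise from the lowest count to the last. A rise exceeding replicate variation indicates recovery.
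7. Continue sampling if the order is still shifting. This schedule rests on limited evidence from C. albicans, and our isolates may recover later.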